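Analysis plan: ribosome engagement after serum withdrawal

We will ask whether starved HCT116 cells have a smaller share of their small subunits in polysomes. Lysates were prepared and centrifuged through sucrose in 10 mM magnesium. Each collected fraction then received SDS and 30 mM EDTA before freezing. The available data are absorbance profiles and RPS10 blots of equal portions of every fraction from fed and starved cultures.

Counting small subunits by RPS10 signal is standard, although it misleads if EDTA reaches the lysate before separation, when the protein can detach and stay in the light fractions. In these samples, EDTA was added after collection. Any RPS10 released then remained in the tube to which its subunit had already carried it.

We will accordingly use the ordinary calculation. For each gradient, we will define the polysome region from absorbance, divide its summed RPS10 signal by the signal across all fractions, and compare that proportion between fed and starved cultures.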